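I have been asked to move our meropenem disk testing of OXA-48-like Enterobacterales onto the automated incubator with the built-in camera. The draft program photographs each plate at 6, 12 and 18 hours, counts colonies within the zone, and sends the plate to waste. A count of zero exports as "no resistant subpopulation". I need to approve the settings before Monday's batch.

Surviving cells in these producers may not form visible colonies until about 40 hours, and no camera can count them on a discarded plate. I will export an 18-hour zero as "undetermined", retain the plates at 37 °C, and add a 40-hour image. Same-species colonies at either time will score positive, and only zones still empty will score screen-negative.

A susceptible control and meropenem–avibactam disks will stay in throughout, to check drug decay and enzyme dependence. Colonies in the control zone will trigger a repeat. The best duration is unsettled, so I will log when colonies first appear.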